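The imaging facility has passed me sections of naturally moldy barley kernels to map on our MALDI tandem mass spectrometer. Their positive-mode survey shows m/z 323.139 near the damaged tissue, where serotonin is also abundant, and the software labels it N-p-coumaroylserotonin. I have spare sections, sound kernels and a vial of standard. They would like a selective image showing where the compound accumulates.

An amide has the same mass whichever side of the amide bond carries an extra oxygen. My survey therefore cannot establish the label, and nearby serotonin cannot either. Beer from Fusarium-infected malt can contain a cinnamoyl compound at exactly this mass with a spectrum much like coumaroylserotonin's. I do not know whether that extends to these kernels.

I will fragment the ion directly from a spare section, find the acyl ion and subtract it from 323.139. A fragment at 147.044 with a loss of 176.095 fits coumaroyl and serotonin. The pair 131.049 and 192.090 fits cinnamoyl with the oxygen on the amine, while 163.039 and 160.100 fits caffeoyl and tryptamine. I will image whichever fragments the tissue supplies, with sound kernels for comparison. Copying the standard's fragment could give me an empty map.

Because isomers overlap without chromatography, I will also spike an extract with the standard and run LC-MS/MS. Separate peaks with different acyl ions would exclude the software's label. Any cinnamoyl map will show relative intensity, with the amine's structure marked as unconfirmed.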